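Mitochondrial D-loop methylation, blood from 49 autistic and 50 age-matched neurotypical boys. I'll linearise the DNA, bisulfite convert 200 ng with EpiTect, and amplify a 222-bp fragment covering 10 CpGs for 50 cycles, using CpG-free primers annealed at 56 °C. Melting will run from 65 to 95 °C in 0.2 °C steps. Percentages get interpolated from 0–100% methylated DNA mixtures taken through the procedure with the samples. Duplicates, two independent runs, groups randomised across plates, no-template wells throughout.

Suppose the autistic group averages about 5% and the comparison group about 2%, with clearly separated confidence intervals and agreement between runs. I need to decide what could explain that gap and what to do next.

Converted methylated and unmethylated templates can amplify unequally, and 50 cycles gives that bias room to act. However, your standards undergo the same amplification, so interpolation largely corrects it. Any remaining shared bias could alter the percentages, but would not separate groups with identical methylation.

Unconverted cytosines also read as methylated, and a few percent would matter here. But linearisation addresses the main mitochondrial obstacle to conversion, and randomisation spreads batch failures across groups. Creating your gap would require consistently poorer conversion in one group, which nothing here suggests.

Methylated nuclear copies of mitochondrial sequence could contribute if your primers amplify them. With roughly a hundred or more mitochondrial genomes per cell, they could supply a percent or two of background, but explaining the gap would require considerably less mitochondrial DNA in the autistic group.

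The likeliest reading is a real, small difference in blood D-loop methylation, with the absolute percentages less certain than the direction. Next, confirm a subset by deep bisulfite amplicon sequencing, which shows individual CpGs, conversion at non-CpG cytosines and distinguishable nuclear copies. Compare copy number and blood counts too, since the association could reflect cell composition and does not establish a cause of autism.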